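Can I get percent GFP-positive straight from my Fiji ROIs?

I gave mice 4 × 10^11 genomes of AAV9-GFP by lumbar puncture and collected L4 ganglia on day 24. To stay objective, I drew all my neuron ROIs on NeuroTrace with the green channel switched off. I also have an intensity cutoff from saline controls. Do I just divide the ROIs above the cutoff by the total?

First switch green back on and look between your ROIs. At such doses, some of the brightest neurons can lack NeuroTrace, making your answer too low. Count extra neuron-shaped cells that have nuclei and pass your cutoff. Report 100 × (positives + extras)/(ROIs + extras) alongside your original figure. This fix hasn't been validated, and you may find few extras.

Your ROIs also won't reveal neurons replaced by satellite cell nodules. Have neighboring H&E sections graded blind for those and for increased mononuclear cells. If there are lesions, write "percent of surviving neurons."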